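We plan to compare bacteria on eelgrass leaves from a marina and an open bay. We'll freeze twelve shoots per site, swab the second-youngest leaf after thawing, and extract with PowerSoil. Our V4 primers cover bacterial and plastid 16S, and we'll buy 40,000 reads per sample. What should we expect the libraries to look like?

They may contain plenty of eelgrass, because you're wiping a surface whose own cells hold something your test recognises. Even light friction can break such cells, probably adding their contents to the sample. Leaf chloroplasts would then displace bacterial reads, and whichever site has more fragile leaves could look poorer in taxa.

For eelgrass this is only a suspicion. On kelp, even after freezing, washing can give fewer chloroplast reads than swabbing, and bead-beating soil kits tend to give more than bead-free ones.

Compare swabs with washes on triplicate leaves. Shake the tissue for two hours at 25 °C in phosphate-buffered saline with 1% detergent–enzyme biofilm remover, remove debris at 300 × g for 15 minutes, and pellet bacteria from the supernatant at 10,000 × g for 10 minutes. Try GeneJET Genomic alongside PowerSoil. In kelp, removing inhibitors counts for more than yield, so choose by undiluted amplification, bacterial read count and chloroplast fraction.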